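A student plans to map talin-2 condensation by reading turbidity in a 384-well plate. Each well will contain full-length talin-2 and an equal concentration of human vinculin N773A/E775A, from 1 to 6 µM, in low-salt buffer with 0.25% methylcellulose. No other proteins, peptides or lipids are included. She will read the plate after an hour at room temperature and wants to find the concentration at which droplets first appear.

**1. What should she expect from this plate, and why?**

She should expect essentially no signal from droplets. Two contacts hold vinculin's tail against its head, and N773A/E775A weakens just one. The protein stays too closed to link autoinhibited talin into a network, so a flat curve would say little about what open vinculin can do.

**2. What should go into the wells instead?**

She needs full-length vinculin in which the tail changes K944Q, R945Q and K1061Q accompany N773A/E775A, so that neither contact holds. The isolated D1 domain is no shortcut. It binds talin but yields no droplets, probably because it cannot bridge talin dimers.

**3. How can she tell that a rise in turbidity means specific condensation?**

Aggregates also scatter light, so she should inspect cloudy wells for round, fusing droplets. Wells with A50I added to the five substitutions should stay clear, because that change blocks talin binding. If she moves away from low-salt, crowded buffer, she should compare the constructs again, as the requirement may differ.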